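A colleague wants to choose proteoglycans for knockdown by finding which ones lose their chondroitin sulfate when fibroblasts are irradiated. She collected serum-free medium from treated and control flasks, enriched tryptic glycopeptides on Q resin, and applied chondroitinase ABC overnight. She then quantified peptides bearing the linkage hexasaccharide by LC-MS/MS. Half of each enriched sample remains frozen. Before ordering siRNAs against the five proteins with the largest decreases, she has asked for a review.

The ranking cannot yet support an order, because a fall in hexasaccharide signal could reflect poorer digestion. Q resin retains nucleic acids along with glycosaminoglycans, and they inhibit chondroitinase ABC. Even an overnight reaction can leave mainly octasaccharides, which her analysis never counts. If irradiated cells shed more DNA, an unchanged proteoglycan could appear to lose its chains.

She should first search the existing files with serine additions of 993.2809 + 379.1115n + 79.9568s Da, where n is zero to four extra disaccharides and s is the sulfate count. She should allow sialic acid at 291.0954 Da and trim the list only after inspecting spectra.

The most important repair is to reprocess the frozen halves.

1. Desalt them and reserve a portion of each to go without nuclease. Incubate the rest with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2.
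2. If a pilot digest contains abundant nonsulfated oligosaccharides, compare their fragmentation with hyaluronan and chondroitin standards. For confirmed hyaluronan, add 300 mU of Streptomyces hyaluronidase per 20 µg of glycosaminoglycan hourly for four hours, then leave overnight. The case for this step is weaker.
3. Inactivate the enzymes by heating, wash away fragments on an ultrafilter, and then add chondroitinase ABC.
4. For portions with and without nuclease, total each remnant size over charge states, adducts and sulfate losses. Hexasaccharides should make up the great majority after cleanup.
5. Extract m/z 458.06 in negative mode, which covers singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides are under about 1% of released products and nothing longer remains.

Evidence for the inhibition is narrow, and its size in tryptic fibroblast samples is uncertain, so the paired portions matter. She can pick targets once both conditions digest equally well.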